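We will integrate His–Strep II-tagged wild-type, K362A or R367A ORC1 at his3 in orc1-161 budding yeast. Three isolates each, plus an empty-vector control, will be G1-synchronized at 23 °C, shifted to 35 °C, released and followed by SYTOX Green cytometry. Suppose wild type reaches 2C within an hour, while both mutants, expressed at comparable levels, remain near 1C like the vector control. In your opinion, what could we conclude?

Your key comparison is between constructs that share a tag, locus and background, so I would first ask whether the tag's effect really cancels. It might weaken Orc1 enough to make an otherwise mild substitution look severe. But tagged wild type reaches 2C within an hour, so it retains ample function. For the tag to explain your result, it would have to be nearly harmless alone yet crippling with each of two substitutions. That is possible but unlikely, and comparable expression also argues against simple protein loss.

I would also consider the timing. Origins can be licensed during G1 at 23 °C while Orc1-161 still works, and persisting MCM complexes could let defective mutants replicate. Your vector control answers this: it stays near 1C, so whatever was loaded beforehand cannot support bulk replication under this protocol.

Finally, cells that never leave the G1 block would also remain at 1C. However, wild type releases under the same treatment, and there is little reason for all the mutant and vector isolates to fail selectively. Checking for buds in the same samples would confirm that they passed Start.

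You could conclude that K362A and R367A each fail to complement orc1-161, and that both residues are needed for Orc1 to support normal chromosomal replication in vivo at 35 °C. Cytometry would not exclude a little origin firing, or identify whether the defect lies in ORC assembly, origin binding or MCM loading. Origin ChIP for Orc1 and MCM would be the natural next step.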